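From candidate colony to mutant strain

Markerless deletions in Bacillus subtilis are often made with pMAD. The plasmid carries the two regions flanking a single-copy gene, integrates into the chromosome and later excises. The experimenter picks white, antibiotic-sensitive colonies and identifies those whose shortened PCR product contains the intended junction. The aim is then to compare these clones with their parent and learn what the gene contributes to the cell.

A comparison made at this stage could label an important gene as unimportant. Some clones acquire a copy of the target at another locus during construction, although the parent carried only one. If expressed, the copy could restore part or all of the normal phenotype. Junction analysis would miss it because it examines only the native site, and color and sensitivity would miss it because they follow only vector markers.

Keep several independent, colony-purified candidates, and regard their frozen stocks as provisional until three tests are complete. The first is PCR from outside both homology arms, which establishes the deletion at the native site. The second is PCR for the backbone, which should be negative.

The third test looks for the gene wherever it may lie. Choose two primers located entirely within the deleted sequence, avoiding the arms, any retained coding ends and regions shared with paralogs. Set up the following reactions.

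| Template | Primers | Required result |
|---|---|---|
| Candidate DNA | Internal pair | No product |
| Parental DNA | Internal pair | Product |
| No template | Internal pair | No product |
| Same candidate DNA | Unrelated locus | Product |

Begin phenotyping only when all four requirements are met. An internal product from a clone with a correct junction may reflect a displaced copy, mixed cells or contamination. Restreak the clone, test newly prepared DNA and discard it if the product persists.

When deleting several genes, perform the tests after every round and reconfirm each deletion in the finished strain. If a complementing construct is added at amyE, use PCR to check its size, the absence of backbone and the neighboring ldh locus. Integration of pDR111 can remove about 250 base pairs there, and related vectors may do the same.

The evidence for displaced copies is slight and does not establish their frequency, mechanism, expression or occurrence in other systems. It is enough to warrant an inexpensive test. That test excludes only the amplified segment, and it can be omitted when adequately deep genome sequencing shows no reads from the deleted region.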